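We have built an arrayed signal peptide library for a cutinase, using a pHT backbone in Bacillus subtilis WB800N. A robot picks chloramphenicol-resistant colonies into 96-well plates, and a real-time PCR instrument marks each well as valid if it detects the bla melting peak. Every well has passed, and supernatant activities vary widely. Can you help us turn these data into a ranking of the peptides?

Hold the ranking, because untransformed cells should pass your melt test too. WB800 and its derivative WB800N harbour chromosomal pBR322-derived sequence comprising bla, the ColE1 origin, a portion of tetA and cat, with neo inserted into cat in WB800N. Your vectors can recombine into it, leaving resistant wells with just the marker or a cassette at reduced dosage. Activity could then reflect gene copy number as well as the peptide.

The best plan is to move the library into KO7, which has no vector remnants. Otherwise, do the following.

1. Purify several clones per peptide, and put untransformed host on every plate.
2. Replace bla with a vector-insert junction assay, remembering that integrated cassettes also pass.
3. For clones that will decide the ranking, including poor performers, digest the cell wall with lysozyme (1 mg/mL, 37 °C, 30 minutes) and miniprep.
4. Compare uncut and cut DNA with the input construct. Rank only clones with free plasmid and a complete fragment set that the host lacks.

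The integration rate is unmeasured, and peptides alone can change secretion severalfold, so let these checks decide which weak wells to exclude.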